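Dear colleague,

A hasty reader of protein melting curves sees a compound's small stabilising effect vanish when one domain is removed, and announces a binding site. But ordinary detergent can give the same pattern, probably because exposed greasy surfaces bind many molecules weakly. Comparison with solvent cannot separate what this molecule does from what many others would. That brings me to your proposal.

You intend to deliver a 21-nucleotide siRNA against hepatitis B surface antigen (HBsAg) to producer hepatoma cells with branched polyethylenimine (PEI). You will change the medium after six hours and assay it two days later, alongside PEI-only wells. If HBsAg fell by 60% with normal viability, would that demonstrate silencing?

Your siRNA complex is the compound and your PEI wells are the solvent, but you have no equivalent of the detergent. You could therefore report silencing by an inactive sequence.

Branched PEI carrying unrelated DNA of 30-40 nucleotides lowers secreted HBsAg by around half, sparing viability and e antigen, although each component alone is inactive. At 20 nucleotides, the effect depends on dose. Whether siRNA does this is untested, so I can only suspect it.

Please include a non-targeting siRNA matched for length, chemistry, dose and PEI ratio, and measure knockdown from that baseline. Real silencing should also lower the target RNA relative to that control. Then deliver both siRNAs with a different carrier, confirm uptake, and see whether the difference survives.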